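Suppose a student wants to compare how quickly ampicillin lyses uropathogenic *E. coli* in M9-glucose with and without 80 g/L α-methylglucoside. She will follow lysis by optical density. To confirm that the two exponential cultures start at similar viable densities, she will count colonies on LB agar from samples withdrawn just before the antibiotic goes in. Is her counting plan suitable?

**1. The plated cells are withdrawn before ampicillin is added. Why does that matter?**

The known counting problem concerns cells recovering from the drug. In at least one uropathogenic strain treated in M9-glucose and then washed, LB agar gives around 50-fold fewer survivors than liquid recovery or imaging. With 80 g/L α-methylglucoside, plates and imaging agree, so plating makes the additive look far more protective than it is. Such survivors should be counted by most probable number in drug-free treatment medium unless plates have been validated in each condition. Her plated cells have never met ampicillin, so they cannot suffer this loss.

**2. How should she obtain the starting densities?**

She should mix each culture, take her sample and promptly make tenfold dilutions, transferring 100 µL into 900 µL of sterile saline with a fresh tip each time. She then spreads 100 µL from three consecutive dilutions on duplicate LB plates and incubates them overnight at 37 °C. The next day she chooses the dilution giving about 30 to 300 colonies per plate and calculates:

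CFU/mL = mean colony count ÷ (0.1 mL × dilution plated).

The dilution is written as a fraction, such as 10⁻⁵. She repeats this for every independent culture and compares the starting densities in the two media.

**3. Would counting in liquid improve her experiment?**

It would not. A triplicate most probable number estimate has about fivefold error, which is too coarse to show that two cultures start at similar densities. Ordinary colony counts are much more precise. Her measurement after dosing is optical density, which she is using to describe lysis and which requires no regrowth after washout. She should go ahead with LB plates as planned.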